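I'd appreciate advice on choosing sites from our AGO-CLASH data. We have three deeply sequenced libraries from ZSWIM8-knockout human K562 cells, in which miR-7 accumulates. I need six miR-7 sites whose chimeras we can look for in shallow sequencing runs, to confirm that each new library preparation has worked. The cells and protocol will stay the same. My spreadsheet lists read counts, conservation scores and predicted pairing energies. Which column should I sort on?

Sort on read counts. That choice causes trouble when you are searching mammalian data for sites that trigger miRNA degradation, because plentiful chimeras mostly come from ordinary targets. Such a search calls for conserved pairing and a ranking by 3′ binding energy. Your six sites only have to show that a preparation worked. Expression, binding and ligation efficiency, which together drive counts, are just what make a chimera easy to recover again.

Remove PCR duplicates and ambiguous alignments, then express each site as a fraction of total reads in its library. Choose the six highest that are consistent across all three libraries, preferably on different transcripts. Multiply each fraction by your planned depth to estimate its yield, and sequence enough to expect a few dozen reads per site, so that a zero is meaningful.

Chimera recovery varies between labs and batches, so test the panel by repeatedly subsampling your existing reads to that depth. Replace any site that drops out, and run a known good library alongside the first new batch.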